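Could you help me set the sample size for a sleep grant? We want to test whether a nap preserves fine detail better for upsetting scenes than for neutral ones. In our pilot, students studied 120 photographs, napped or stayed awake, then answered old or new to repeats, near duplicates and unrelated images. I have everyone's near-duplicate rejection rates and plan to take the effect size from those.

People reject a near duplicate either because they notice what changed or because the original never comes to mind. Sleep could affect both, so your pilot effect may have the wrong size, or even the wrong sign, for a claim about detail.

First, pilot again with "old," "similar" and "new" answers, fixed instructions, and unrelated images in both categories. Your existing responses cannot be rescored this way.

Second, compute P(similar | near duplicate) − P(similar | unrelated) for each student and category. This can rank upsetting and neutral scenes opposite to rejection scores. Track recognition separately as P(old | repeat) − P(old | unrelated).

Third, take each student's upsetting-minus-neutral difference on the "similar" index. With its pooled within-group standard deviation s, and the smallest nap-versus-wake difference worth detecting Δ, you need about 16s²/Δ² students per group for 80% power at a two-sided 5% level.

Evidence for the reversal is limited and comes from immediate testing. Check it at your delay by also computing P(new | near duplicate) − P(new | repeat), but base the grant on the "similar" index.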